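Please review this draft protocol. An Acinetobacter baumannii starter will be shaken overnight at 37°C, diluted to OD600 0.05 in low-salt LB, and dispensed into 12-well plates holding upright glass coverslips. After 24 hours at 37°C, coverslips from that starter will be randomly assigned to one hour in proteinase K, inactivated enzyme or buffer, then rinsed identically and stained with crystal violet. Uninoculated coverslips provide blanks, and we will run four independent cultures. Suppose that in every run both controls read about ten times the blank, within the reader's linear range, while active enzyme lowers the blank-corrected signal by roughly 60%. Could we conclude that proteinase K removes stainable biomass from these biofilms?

The first consideration is whether there is enough signal to measure a loss. With the blank set at one unit, the controls read ten, or nine after correction. A 60% reduction leaves 3.6 corrected units, equivalent to a raw reading of 4.6. Treated and control samples are thus well above background and within the linear range, so neither saturation nor blank subtraction plausibly explains the difference.

Upright coverslips tend to collect a band of growth at the air–liquid interface, and that band can vary with immersion depth and be dislodged by rinsing. However, coverslips from the same starter are randomised after growth and rinsed identically. Such variation adds noise, but it would not be expected to single out the active enzyme by a similar margin in four independent cultures. Those cultures also provide true biological replication.

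An hour in fresh liquid could itself release cells, and added protein could alter attachment or dye binding. The buffer control accounts for the first possibility and the inactivated enzyme for the second. Incomplete inactivation would shrink the contrast, and the agreement between the two controls indicates that it is not a material problem here.

Crystal violet binds both cells and matrix, so the assay cannot distinguish detached cells from digested extracellular material, and it says nothing about viability. Nor does it separate material released during digestion from material loosened and then rinsed away. These limits would matter for a claim about killing or about a particular matrix protein, but each of these routes of loss counts as removal of stainable biomass.

The risk of an artefact accounting for this result is small, and the protocol can go ahead as written. The stated outcome would support the conclusion that proteinase K treatment removes roughly 60% of the stainable biomass from these 24-hour biofilms under the conditions tested.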